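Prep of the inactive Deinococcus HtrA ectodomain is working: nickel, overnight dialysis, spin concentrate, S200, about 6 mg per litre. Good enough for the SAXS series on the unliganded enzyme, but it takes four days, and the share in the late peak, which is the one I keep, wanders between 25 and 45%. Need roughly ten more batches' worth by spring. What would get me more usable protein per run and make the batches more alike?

I'd try stripping and refolding the protein on the nickel column. Your early peak may well be HtrA assembled around E. coli peptides, which the inactive enzyme can't digest. A varying load would explain the wandering split, and removing it could double your yield.

1. Test a saved early peak first. Unfold it in 6 M guanidine, rebind to nickel, wash, refold and rerun the S200. A shift to the late position means it's recoverable, and peptides in the wash by LC-MS would support that cause.
2. If that works, wash each prep on the column with 20 volumes of 6 M guanidine, then run a slow gradient back to native buffer. If it precipitates, elute denatured and refold by dilution to about 0.1 mg/mL.
3. Drop the dialysis and load a sharp elution straight onto a preparative S200. That saves a day and avoids concentrator-driven aggregation, another likely cause.
4. Grow one large lot, freeze equal pellets, and pool the purified material before freezing aliquots.

Run one wild-type prep before scaling up, too. A catalytic Ser-to-Ala mutation may itself favour larger assemblies, though I can't say whether yours does, and stripping wouldn't cure that. The wild type shows which peak is the resting state. If it gives one peak and stays intact on a gel at SAXS concentrations and times, use it instead.

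If untreated early peak shifts late simply on dilution and reinjection, you have a concentration-dependent equilibrium, so standardise the load instead. If refolding fails, try 1 to 2 M urea washes or scale up the native prep.

Before switching, compare refolded, current late-peak and wild-type protein by melting temperature and SEC-SAXS, and check each for peptides, since eluting late doesn't prove it's unliganded.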